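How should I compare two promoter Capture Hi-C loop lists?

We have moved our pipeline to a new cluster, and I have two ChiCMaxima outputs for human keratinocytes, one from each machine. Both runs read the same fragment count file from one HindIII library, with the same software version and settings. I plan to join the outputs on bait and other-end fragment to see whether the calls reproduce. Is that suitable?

Capture Hi-C libraries sample ligation products so sparsely that independent replicates often place the same loop on different fragments. Their exact agreement depends on the caller, running from below 10% for ChiCMaxima to around 50% for GOTHiC, without ranking loop quality. For such replicates, you would choose a tolerance from nearest-call distances, usually 20 kb, at the cost of resolving individual enhancers. You would also check the benefit on your own libraries, since labs report mixed results.

Your runs, however, read the same count file. Nothing was sampled a second time, so sampling cannot have moved any peak, and your exact join is the right test.

Do a full outer join on bait and other-end fragment, then count the pairs found in both outputs, only the old one and only the new one. With identical input and settings, the lists should be identical. If they differ, inspect dependency versions, annotation files and logs for incomplete jobs. Accepting nearby matches here could conceal a coordinate error, which is just the sort of fault you want to catch.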